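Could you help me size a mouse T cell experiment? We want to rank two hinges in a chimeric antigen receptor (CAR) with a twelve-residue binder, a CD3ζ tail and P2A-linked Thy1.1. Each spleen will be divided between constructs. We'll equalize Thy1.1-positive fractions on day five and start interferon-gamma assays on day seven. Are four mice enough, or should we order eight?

The usual concern is variation between animals, but dividing each spleen lets you compare within a mouse.

I would look harder at your dose, which is defined by a protein that does none of the work. When success takes several steps, a readout of an early one includes everything that fails afterward. Makers of breathable silicone membranes face this when they add particles to the temporary shell around each fiber. The fibers look flawless, because the shell holds their shape, but the cured and washed mat can be nearly airtight.

Thy1.1 could likewise look right whatever becomes of your receptor. In human T cells, P2A-linked CD34 can stain well while one hinge variant is almost absent as protein. The evidence is thin and the cause unknown, so I can only suspect it in your system. If it happened, eight mice would just make you more confident in blaming the hinge for an expression failure.

So pilot one spleen before ordering, and detect the CAR itself before normalizing. On day five, lyse about five million cells per construct, plus untransduced cells. Run equal protein on a reducing gel and probe with a cytoplasmic CD3ζ antibody that recognizes both your CAR's tail and the mouse protein. Divide the CAR band, above endogenous CD3ζ at 16 kDa, by the loading control and then by the Thy1.1-positive fraction. If one construct is much lower, sequence it and retest without the marker. Once expression is comparable, equalize and estimate mouse numbers from a few paired assays.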